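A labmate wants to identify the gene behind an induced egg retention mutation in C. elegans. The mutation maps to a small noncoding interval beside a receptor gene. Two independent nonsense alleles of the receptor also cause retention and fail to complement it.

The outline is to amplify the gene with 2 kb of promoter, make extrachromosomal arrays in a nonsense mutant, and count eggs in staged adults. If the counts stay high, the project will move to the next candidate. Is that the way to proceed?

Start with the short fragment, since such constructs rescue most worm mutants, but change the rule for dropping the gene. One failed transgene would not outweigh those alleles.

Rescuing DNA can reach far past a mapped interval. The social behavior of exp-1 mutants is rescued by two co-injected fosmids spanning 70 kb, while a compact tagged construct fails and neither fosmid is effective alone. That pair brings more DNA and more genes as well as more span, so the credit belongs to the whole mixture. Whether your receptor behaves similarly is something to check, as follows.

1. Test the short fragment. If egg counts return to normal, keep it and stop here.
2. If it fails, choose a fosmid containing the untagged gene and the mapped interval, plus an overlapping clone that widens the coverage.
3. Prepare the single clone and the pair at equal target gene dose. For similarly sized clones that both carry the gene, you could compare 20 ng/µL of one with 10 ng/µL of each. If only one carries it, hold that clone constant and replace its partner with neutral filler in the single mixture.
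4. Keep total DNA and marker identical. This matching matters most, because otherwise a better result with the pair could simply reflect how much you injected.
5. Establish at least three independent lines per mixture. Count retained eggs in adults of the same age, alongside wild type and siblings lacking the array.
6. If the single fosmid rescues, the wider span is unnecessary.
7. If only the pair rescues, its extra sequence matters, whether as regulatory elements, context or other genes. Disrupt the receptor gene in the pair and confirm that rescue disappears before trimming either end.
8. If neither rescues, record the test as inconclusive and judge the receptor by its independent alleles and complementation.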